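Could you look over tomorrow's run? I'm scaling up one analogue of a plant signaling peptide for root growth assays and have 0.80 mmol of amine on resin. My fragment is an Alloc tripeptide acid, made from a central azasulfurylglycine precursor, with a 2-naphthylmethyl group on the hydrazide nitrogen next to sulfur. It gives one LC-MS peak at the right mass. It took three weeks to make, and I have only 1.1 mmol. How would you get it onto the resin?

Most chemists would reach for diisopropylcarbodiimide and HOBt, and that is right here. Direct activation is risky when the sulfonyl-bound hydrazide nitrogen still holds a hydrogen, because the fragment may then transfer just its N-terminal residue. Your naphthylmethyl group occupies that site, so temporary Fmoc protection has no role. Shake the resin with 1.0 mmol each of acid, carbodiimide and HOBt in DMF for 18 hours at room temperature. Verify the product mass on a small cleaved sample, cap with acetic anhydride, and carry on with your synthesis.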